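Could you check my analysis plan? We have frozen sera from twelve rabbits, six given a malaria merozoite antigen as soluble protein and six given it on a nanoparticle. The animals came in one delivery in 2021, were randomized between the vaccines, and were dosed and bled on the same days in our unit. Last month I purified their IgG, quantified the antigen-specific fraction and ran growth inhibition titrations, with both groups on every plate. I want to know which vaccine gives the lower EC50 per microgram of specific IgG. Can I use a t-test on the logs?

The usual approach is to compare stored sera side by side, and its flaw appears when the groups were immunized in separate cohorts. Potency per microgram can then differ two- to threefold even with an identical vaccine, which re-assaying cannot remove, so a fresh comparator is needed. Your rabbits were randomized from one delivery and immunized together, so that problem is absent. Go ahead with the t-test on one log EC50 per animal. Back-transform the difference and its confidence limits to report the geometric mean ratio. You need no new rabbits.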